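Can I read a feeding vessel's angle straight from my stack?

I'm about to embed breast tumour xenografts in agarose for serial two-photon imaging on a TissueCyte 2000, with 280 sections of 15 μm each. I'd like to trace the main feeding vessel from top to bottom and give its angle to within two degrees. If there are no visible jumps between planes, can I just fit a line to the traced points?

No, because the error builds up without visible jumps. On that instrument, agarose-embedded tumours show plane-to-plane agreement of about 20 μm alongside total sideways drift of up to a few hundred microns. Across your 4.2 mm, 300 μm would make a vertical vessel lean about four degrees. Tissue registration can't tell those apart.

Mix roughly 90 μm fluorescent agarose beads into the embedding gel, for a few hundred per plane. Every slice of a sphere has the same lateral centre, which gives you a plumb line. Fit the centres, match them across sections, and solve for the plane offsets that best explain their displacements, giving uncertain centres less weight and anchoring one plane. Plot both axes against depth.

Leave offsets alone if they are tiny for your purposes. If opposite sides conflict, investigate rotation, deformation or stitching. Otherwise subtract them and verify that beads you withheld come out vertical. Beads won't reveal their own shared bias or tissue slipping in the gel, so scan the vessel by another method before sectioning and confirm your angle against that.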